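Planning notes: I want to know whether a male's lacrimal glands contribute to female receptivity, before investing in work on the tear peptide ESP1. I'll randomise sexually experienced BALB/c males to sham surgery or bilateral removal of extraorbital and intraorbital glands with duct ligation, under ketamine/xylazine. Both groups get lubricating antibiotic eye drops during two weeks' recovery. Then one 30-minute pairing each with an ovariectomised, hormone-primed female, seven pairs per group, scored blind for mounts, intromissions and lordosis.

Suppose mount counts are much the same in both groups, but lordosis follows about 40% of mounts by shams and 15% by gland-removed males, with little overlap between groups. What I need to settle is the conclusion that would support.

Lordosis per mount reflects both the female's receptivity and the stimulation the male provides. Gland removal could cause sore eyes or poor condition, making males less effective partners without any loss of a chemical signal. However, that impairment would have to cut lordosis by more than half while leaving mounting frequency intact. With experienced males, two weeks' recovery and lubricated eyes, this is unlikely to be the main explanation. Intromission records offer a partial check, although fewer intromissions could also result from lower receptivity.

Anaesthesia and eye drops might alter odour or dilute tears, but both groups receive them, and hormone priming limits differences between females. If the glands contributed nothing, both groups should therefore elicit similar lordosis rates. A fall from 40% to 15%, with little overlap between pairs, is hard to reconcile with that.

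The result would support the conclusion that a male's lacrimal glands promote female receptivity under these conditions, most plausibly through their secretions. It would not identify ESP1, because surgery removes the glands' other products too. It would justify proceeding with the peptide, and testing whether ESP1 restores lordosis towards gland-removed males is the natural next experiment.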